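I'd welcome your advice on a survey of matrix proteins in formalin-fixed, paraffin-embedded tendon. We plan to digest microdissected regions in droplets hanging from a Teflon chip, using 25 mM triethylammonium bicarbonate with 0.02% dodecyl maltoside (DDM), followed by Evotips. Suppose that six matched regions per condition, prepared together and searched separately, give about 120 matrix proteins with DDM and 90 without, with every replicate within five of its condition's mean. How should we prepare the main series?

On those numbers, use DDM as planned. In fixed breast cancer regions prepared in hanging droplets for Evotips, it lowers identifications, which is why I would normally start without it. But the outcome isn't the same in every lab, and a matched check on your own material is what decides. Yours would show about 30 extra matrix proteins, far beyond the differences among replicates. That is an absolute count of the proteins you need, so it can't be just a larger share of a shrinking total.

Keep the preparation identical to the one behind those counts, including region area, section thickness, droplet volume, heating and digestion. Add the detergent at the same stage and from the same stock. Distribute your biological groups across chips, randomise the run order, and use the same search settings and definition of a matrix protein throughout.

Record the comparison in your methods, and process the whole series in 25 mM triethylammonium bicarbonate with 0.02% DDM.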